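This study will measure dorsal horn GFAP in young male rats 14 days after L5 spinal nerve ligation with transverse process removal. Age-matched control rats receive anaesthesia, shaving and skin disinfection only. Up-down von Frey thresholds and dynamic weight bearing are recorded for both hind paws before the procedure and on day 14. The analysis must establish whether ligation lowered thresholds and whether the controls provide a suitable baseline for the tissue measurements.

We will compare changes in threshold and weight bearing between groups as usual, using the controls as the tissue baseline if their readings are stable. Normal readings can conceal exaggerated responses to strong forces when controls have undergone nerve exposure and bone removal. Evidence for that effect is mixed, so anyone using such shams should check their graded responses above threshold against those of naive rats. Our controls receive no incision and have no surgical injury to recover from. The standard tests therefore suffice, and the GFAP comparison will proceed as planned.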